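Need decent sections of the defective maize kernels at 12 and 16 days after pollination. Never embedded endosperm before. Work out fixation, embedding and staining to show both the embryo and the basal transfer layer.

I would use FAA fixation, paraffin and median longitudinal sections stained with toluidine blue. Collect about ten defective kernels and ten normal siblings from the same ears at each age, keeping the pedicel attached because the transfer layer lies just above it. With the embryo face toward you, slice off the left and right sides, leaving a central 2 to 3 mm slab containing the embryo and base. Opening the pericarp is essential for infiltration.

Drop slabs into 20 volumes of cold FAA (50% ethanol, 5% acetic acid, 3.7% formaldehyde), working in a hood. Apply gentle vacuum for 15 to 30 minutes, replace the fixative and leave overnight at 4 °C. Dehydrate through 50, 70, 85, 95 and three changes of 100% ethanol, one to two hours each. You can store samples at 70%, and a little eosin at 95% makes them easier to orient. Clear through 25, 50, 75 and three changes of 100% xylene or Histo-Clear, an hour each. Add wax gradually overnight, then infiltrate at 58 to 60 °C for three days, changing it twice daily.

Embed cut face down and take serial 8 to 10 µm sections, saving everything near the midline, since a tiny mutant embryo is easily missed. Float at 42 °C and dry overnight on charged slides. Dewax, rehydrate and stain with 0.05% toluidine blue in pH 4.4 buffer for one to three minutes, then rinse, air dry and mount. Look for elongated basal cells with wall ingrowths. PAS shows these more strongly, though it also stains starch.

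Practice on normal kernels first. If the starchy 16 day blocks crumble, soak the exposed face in ice water for 30 minutes, and lengthen infiltration if the centers are soft. For collapsed kernels or finer ingrowth detail, use buffered 2.5% glutaraldehyde and Technovit 7100, cutting at 2 to 3 µm. For in situ hybridization or antibodies, fix a parallel batch in 4% paraformaldehyde.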